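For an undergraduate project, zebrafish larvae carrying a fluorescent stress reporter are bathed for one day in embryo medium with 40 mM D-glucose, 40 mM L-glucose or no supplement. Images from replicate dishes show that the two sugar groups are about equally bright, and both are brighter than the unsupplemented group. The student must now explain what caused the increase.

**Question 1. Do the matching sugar groups show that osmolarity is responsible?**

No. L-glucose controls for metabolism, but both forms are reducing sugars and may provoke the same nonosmotic response. Treating the L form as inert would credit any such response to osmolarity. These dishes leave the cause open.

**Question 2. What should the experiment have included, and how is it analyzed?**

It needed parallel dishes with 40 mM sorbitol, a nonreducing osmolyte. Repeat all four treatments together. Assuming additive effects, sorbitol minus plain medium measures the osmotic share, L-glucose minus sorbitol measures the further share common to both sugars, and D-glucose minus L-glucose measures the stereospecific share. Calculate confidence intervals, and test each sugar against sorbitol itself.

**Question 3. Which outcomes would distinguish the explanations?**

Three similar increases would support osmolarity. Sorbitol near baseline, with both sugars clearly above it, would support an action of glucose that requires no metabolism, though its mechanism would remain unknown. An uncertain sorbitol result calls for an unrelated osmolyte. L-glucose activity is sparsely documented and varies by readout, so neither outcome should be assumed.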